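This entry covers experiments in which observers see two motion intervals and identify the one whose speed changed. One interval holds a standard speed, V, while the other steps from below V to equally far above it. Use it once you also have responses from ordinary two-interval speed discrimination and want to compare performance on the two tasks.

1. Express each change as (v_end − V)/V, because observers can succeed by comparing how fast the intervals finish.
2. Express ordinary trials as (v_test − V)/V, so both axes measure a difference between intervals.
3. Fit both tasks and compare thresholds at identical accuracy, since thresholds depend on the level chosen.
4. Keep the full step for a labelled supplement, because it makes equally sensitive observers appear about 1.4 to 2 times worse.
5. Avoid dividing by the starting speed, which is below V and enlarges that gap.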